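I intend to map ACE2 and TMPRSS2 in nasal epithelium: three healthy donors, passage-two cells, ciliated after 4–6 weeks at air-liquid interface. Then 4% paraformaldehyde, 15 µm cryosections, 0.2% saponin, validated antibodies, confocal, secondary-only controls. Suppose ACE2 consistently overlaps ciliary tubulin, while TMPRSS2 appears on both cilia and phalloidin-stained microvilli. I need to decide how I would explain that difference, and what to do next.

Could crowding at the apical surface create the difference? Cilia extend roughly 5–7 µm and microvilli only 1–2 µm, so confocal imaging of well-oriented sections can separate ciliary shafts from the actin-rich layer, and both stains face the same optical limits. The ciliary base controls membrane protein entry and exit, which offers a plausible mechanism, although images alone cannot establish it. The likeliest explanation is differential sorting, with ACE2 selectively delivered to or retained in cilia and TMPRSS2 distributed more broadly across the apical membrane. Next I will quantify ciliary-to-microvillar intensity for each protein by donor, score ciliated and non-ciliated cells separately, and check the pattern in native nasal tissue.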